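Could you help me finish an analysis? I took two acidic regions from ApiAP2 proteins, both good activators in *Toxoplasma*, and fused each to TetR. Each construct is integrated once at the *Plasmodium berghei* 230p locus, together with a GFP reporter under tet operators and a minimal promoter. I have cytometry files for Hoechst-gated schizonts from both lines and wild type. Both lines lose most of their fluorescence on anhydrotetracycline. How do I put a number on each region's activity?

You need one more line first. Integrate a single copy of the same construct at 230p, with TetR lacking any added region. Bare TetR can produce drug-repressible GFP in *P. berghei*, so it could explain essentially all your signal despite the *Toxoplasma* results.

Confirm comparable TetR expression, then measure untreated schizonts from all lines side by side. Your number, from mean fluorescence, is (fusion − wild type) / (TetR-only − wild type). Claim activity only for a significant excess over TetR-only across independent experiments. Until then, report repressible expression with each region's contribution undetermined.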